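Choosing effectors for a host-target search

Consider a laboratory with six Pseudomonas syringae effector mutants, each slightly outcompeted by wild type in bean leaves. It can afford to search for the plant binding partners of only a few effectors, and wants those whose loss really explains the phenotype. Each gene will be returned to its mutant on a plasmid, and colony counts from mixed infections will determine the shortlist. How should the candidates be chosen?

The usual approach is to test complementation on the day that revealed the defect and drop whatever fails, but this can discard good candidates. Plasmid rescue of subtle effector mutants in bean comes later than the defect itself. It is absent at four days and no more than partial at seven, whereas much or all of the deficit is made up by fourteen. The pattern is established for certain effectors of pathovar phaseolicola, so a panel of other genes should be given time for it without assuming that all will follow it.

Each gene is expressed from its native promoter and ribosome-binding site. The complemented mutant and its empty-vector counterpart are then competed separately against wild type, in triplicate and in repeated experiments, with harvests on days 4, 7 and 14. The competitive index is the final mutant-to-wild-type ratio divided by the initial one. Where both strains approach 1, that harvest leaves the candidate unresolved.

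The laboratory should draw up its shortlist after day 14, advancing the effectors whose complemented index significantly exceeds the matching empty-vector value.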